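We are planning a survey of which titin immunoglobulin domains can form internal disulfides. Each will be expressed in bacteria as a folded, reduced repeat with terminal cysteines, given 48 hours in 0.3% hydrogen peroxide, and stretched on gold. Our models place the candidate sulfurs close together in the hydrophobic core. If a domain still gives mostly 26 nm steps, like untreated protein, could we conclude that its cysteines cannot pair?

Your test relies on a substance in the bath finding its way into a closed structure. Wherever that is required, a negative result may mean only that the two never met. Bacterial DNA persists through the cleanup of sputum RNA, probably for this reason: unbroken bacteria protect it from the removal step.

Your domains probably protect their cysteines from peroxide in a comparable way, however close the sulfurs are. So you could not draw that conclusion, and the survey would undercount domains capable of bonding.

Buried titin pairs can stay mostly reduced through days of peroxide, yet largely oxidize overnight once copper is present. Use protein without reductants or EDTA, and supplement your peroxide with 1 mM CuCl₂. Try room temperature as well as 4 °C before scoring anything negative, and include a domain known to oxidize. To regain the gold-binding thiols without losing buried disulfides, add 20 mM TCEP for 30–60 minutes on ice, then run size exclusion. Score the fraction of shortened steps, pulling hard and long enough to open the reduced domains too.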